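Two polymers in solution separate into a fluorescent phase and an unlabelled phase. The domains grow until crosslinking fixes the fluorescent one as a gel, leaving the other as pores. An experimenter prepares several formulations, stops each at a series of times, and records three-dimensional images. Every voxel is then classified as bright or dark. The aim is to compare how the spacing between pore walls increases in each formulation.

In an empty spherical pore of diameter D, the greatest distance to bright material is D/2, so doubling it recovers D. Now let coarsening leave a matrix droplet of diameter d at the centre. The largest empty sphere must fit between radii d/2 and D/2, giving a diameter of (D − d)/2. Thus a droplet-prone formulation looks finer even with every voxel correctly classified. Relabelling matrix islands enclosed in 3D as pore before computing distances restores D. This argument is idealized, so verify it on real images by measuring between walls manually.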